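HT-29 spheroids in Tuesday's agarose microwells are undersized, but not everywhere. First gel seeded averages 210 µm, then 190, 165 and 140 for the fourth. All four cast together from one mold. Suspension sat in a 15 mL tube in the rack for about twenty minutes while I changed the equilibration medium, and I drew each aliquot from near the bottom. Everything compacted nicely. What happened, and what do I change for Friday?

Most likely the cells settled in the tube. Twenty minutes is enough to concentrate them near the bottom, so your first aliquot took the richest suspension and each later one got fewer cells. Cell number scales roughly with diameter cubed, so the fourth gel received about 30% as many as the first. A shared mold and good compaction make the gels or cell health unlikely culprits.

On Friday, finish changing the equilibration medium before you prepare the cells. Dissociate thoroughly and use a 40 µm strainer, since HT-29 clumps sink especially fast. Count after straining and make about 20% more suspension than you need. Pipette gently up and down five times immediately before every aliquot, draw from mid-depth, and seed all four gels within a few minutes. Remove the residual medium equally from each seeding chamber beforehand, and let the cells settle for 10 to 15 minutes before moving the plate or slowly topping up from the side.

Check your target too, because the first gel was probably overseeded. If you used nearly all the suspension, the same cells spread evenly would give spheroids of about 180 µm. To get 210 µm at the same age, you would then need about 1.6 times as many cells per gel. If much was left in the tube, that estimate is less reliable, so try both the original and the higher density.

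To confirm the fix, count a sample of the suspension as you seed the first and last gels, and photograph a few microwells in each once the cells have landed. Counts should agree within about 15%. If they match but the later gels still look sparse, look for cells outside the microwells, which would mean they are washing out during the top-up, and extend settling to 30 minutes.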